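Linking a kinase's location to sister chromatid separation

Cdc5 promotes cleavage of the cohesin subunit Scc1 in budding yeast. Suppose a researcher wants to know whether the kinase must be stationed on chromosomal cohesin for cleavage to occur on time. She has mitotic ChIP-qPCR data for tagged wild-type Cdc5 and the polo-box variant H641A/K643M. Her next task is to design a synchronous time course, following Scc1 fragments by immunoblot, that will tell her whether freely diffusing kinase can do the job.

The time course can answer this question only if the mutant kinase is actually absent from cohesin. H641A/K643M fails that requirement. It alters the two pincer residues that contact phosphate and cripples phosphopeptide binding in vitro, yet in cells it leaves about half to two-thirds of the signal at cohesin sites. Near-normal cleavage in this strain could simply be the work of kinase that is still docked.

The decisive step is therefore to use an allele that alters the peptide-binding cleft, including its conserved tryptophan. W517F/V518A/L530A is the first choice, and W517F/H641A/K643M also removes nearly all recruitment. Keep the pincer mutant as an intermediate condition.

Express each tagged allele from the CDC5 promoter in cells that also carry a repressible wild-type gene, because W517F/V518A/L530A alone does not allow growth. Hold the cells in G1, turn off the wild-type gene for about 30 minutes, and release them into a G2/M arrest with that gene still off.

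Before timing cleavage, establish how much kinase remains. Assay several cohesin sites on the arms, since centromeres have little Cdc5 for the amount of cohesin present. From ChIP/input values, compute (mutant − untagged)/(wild type − untagged) for each site. The expected effect sizes rest on limited evidence, so rely on this measurement in your own strains. Confirm by immunoblot that the Cdc5 variants are equally abundant.

Next, break the interaction from the other side, because hydrophobic substitutions may disturb folding. Replace Scc1 serines 183, 194, 195, 219 and 220 together with alanine. Removing only its Cdk consensus sites will not displace Cdc5. Check that the altered Scc1 still occupies chromosomes while the kinase no longer accompanies it.

Only then compare cleavage times. A delay shared by the cleft mutant and the Scc1 mutant supports a role for docking. Normal timing argues against that role only in a strain shown to have lost recruitment.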